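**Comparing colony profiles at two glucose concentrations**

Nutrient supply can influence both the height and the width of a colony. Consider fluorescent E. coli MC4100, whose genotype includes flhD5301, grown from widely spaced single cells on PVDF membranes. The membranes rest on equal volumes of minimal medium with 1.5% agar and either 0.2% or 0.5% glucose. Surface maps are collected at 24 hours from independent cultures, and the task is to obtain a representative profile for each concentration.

Ordinary radial averaging is appropriate here. It becomes unreliable with swimming strains, which can move across a membrane even over hard agar and develop variable, asymmetric colonies. Such strains call for a *fliC* deletion. MC4100, however, already lacks flagella because its *flhD* mutation disables their master regulator, so deleting flagellin would add nothing.

Confirm that each footprint is circular, subtract the membrane baseline, and calculate mean surface height at each distance from the center. Overlay the replicate curves, then compare heights, widths and local slopes between the two media.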